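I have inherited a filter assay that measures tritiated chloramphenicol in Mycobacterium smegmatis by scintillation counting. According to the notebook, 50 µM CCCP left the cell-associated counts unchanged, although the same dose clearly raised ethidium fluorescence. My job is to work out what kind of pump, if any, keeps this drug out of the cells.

I am tempted to pick ATP-driven exporters, but a CCCP dose that raises ethidium can miss another compound's efflux. Evidence for this is narrow, so I will check genetically, keeping proton-driven candidates. I will knock down each candidate, fix half of each culture with paraformaldehyde to stop transport, and divide depleted by undepleted counts per optical density, separately for live and fixed cells. A ratio above one only in live cells suggests efflux, while a rise in both suggests leakiness. Restoring active protein should reverse the rise, and similarly expressed inactive protein should not.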